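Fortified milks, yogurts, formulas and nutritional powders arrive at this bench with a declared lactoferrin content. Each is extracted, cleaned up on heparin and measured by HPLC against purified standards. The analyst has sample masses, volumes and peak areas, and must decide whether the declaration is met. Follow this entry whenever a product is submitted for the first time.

1. Extract spiked and unspiked portions twice in warm 0.2 M phosphate, pH 8, and assay both. The spike exposes preparation losses that purified standards miss.
2. Calculate percentage recovery as 100 × (spiked result − unspiked result) / amount added. Do not borrow another laboratory's figure, because results conflict, especially for partially hydrolysed formula, and the reason remains untested.
3. Retain plain phosphate if recovery reaches 90%, as it often will.
4. Otherwise, prepare fresh phosphate with 2 M urea to loosen matrix interactions, 80 mM NaCl to limit nonspecific binding, 4 mM EDTA to sequester metals and 0.16% Tween 20, which probably reduces hydrophobic association. Use the complete set, since the gain is greatest in combination.
5. Finish by adjusting to pH 6.0, because this mixture becomes less effective at pH 7 and 8.
6. For contents under 100 mg/100 g, consider two or three pooled extractions to collect protein left in the residue.
7. Measure recovery again before reporting. The recipe comes from a single laboratory and may not suit every product.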